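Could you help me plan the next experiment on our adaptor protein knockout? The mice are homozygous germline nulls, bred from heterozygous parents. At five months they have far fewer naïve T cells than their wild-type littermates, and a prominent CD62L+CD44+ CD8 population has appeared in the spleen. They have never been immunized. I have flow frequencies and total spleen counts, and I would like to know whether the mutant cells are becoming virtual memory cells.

Stain the CD44-high CD8 cells for CD49d and CD122 alongside littermate cells, and convert every subset to an absolute count. Virtual memory cells are typically CD49d-low and CD122-high. The counts will show whether this population has grown or only looks larger because naïve cells are missing.

In a CD4-Cre knockout, this pattern would first call for genotyping sorted subsets, because rare cells that miss deletion can expand and fill the CD44-high compartment. Your mice inherited two null alleles in every cell, so there are no undeleted cells to grow out. You can treat the population as mutant and proceed.

Next, ask why it arises. Altered differentiation and homeostatic expansion in a lymphopenic animal are both plausible. Make mixed bone marrow chimeras with congenically marked wild-type marrow, which will fill the T cell compartment. If mutant cells still become CD44-high more often than their wild-type neighbors, that supports a cell-intrinsic effect. If the difference disappears, lymphopenia or another feature of the knockout environment is the likelier cause.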